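Why might a count be reproducible and still be too low? In bacterial genomics, software may require five sightings of a short sequence before believing it. When sequencing is shallow, real variants often miss that quota, so the number of differences between isolates is consistently understated.

In cytometry, the immune cells called Thetis cells are usually counted only if they signal the presence of the protein RORγt. One subset expresses it weakly, and in young mice roughly half its members fail the test. Both procedures keep making the same omission, because the bar stands above part of the real population.

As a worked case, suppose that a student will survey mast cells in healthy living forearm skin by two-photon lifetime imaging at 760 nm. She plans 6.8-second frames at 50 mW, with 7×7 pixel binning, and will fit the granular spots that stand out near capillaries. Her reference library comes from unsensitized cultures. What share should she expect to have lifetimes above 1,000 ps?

Standing out is her version of five sightings or a positive marker, so the fainter class is liable to be undercounted. Its identity has to be learned from skin itself. Contrary to her library, long-lifetime cells there are about 2.5 to 2.7 times dimmer than short-lifetime cells, a reversal that remains unexplained. She might record the usual figure of around two thirds, or less if she is selective, and either is probably an underestimate.

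She should choose exposure and threshold to suit the long-lifetime cells, giving them nearly triple the bright group's exposure or binned area, and inspect faint, round cells in gaps in the collagen signal. She should then image some fields again, for longer and with a lower threshold. An increased long-lifetime share would mean that the survey needs those more sensitive settings.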